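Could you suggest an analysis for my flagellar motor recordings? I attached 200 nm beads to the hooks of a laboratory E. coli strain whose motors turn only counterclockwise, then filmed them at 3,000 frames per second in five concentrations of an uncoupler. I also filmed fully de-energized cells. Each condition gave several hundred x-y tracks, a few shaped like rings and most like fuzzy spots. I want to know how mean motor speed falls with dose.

The usual approach is to pick the rings and follow their angles, but this can discard most working motors and favor slow ones. Following angles in the fuzzy spots also reads low, because noise carries the position across the center and loses turns. Use spectra both to choose beads and to time them.

Remove bead pairs and jumping tracks, then compute each two-sided power spectrum of x + iy. Call power in the motor's direction F and reverse power R. Nonrotational noise feeds both equally on average. Score each bead as sum(F − R)/sum(F + R), summing from 10 Hz or 5% of typical speed, whichever is lower, to 1,500 Hz.

For pausing beads, keep the longest stretch above one-third of maximum speed. Fit a Gaussian to F − R and take its center as the speed. Start by requiring scores of 0.15 overall and 0.2 while spinning, with the Gaussian holding at least 80% of the difference area. Tighten these until almost no de-energized cells pass, then average all accepted beads at each dose, whatever their shape.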